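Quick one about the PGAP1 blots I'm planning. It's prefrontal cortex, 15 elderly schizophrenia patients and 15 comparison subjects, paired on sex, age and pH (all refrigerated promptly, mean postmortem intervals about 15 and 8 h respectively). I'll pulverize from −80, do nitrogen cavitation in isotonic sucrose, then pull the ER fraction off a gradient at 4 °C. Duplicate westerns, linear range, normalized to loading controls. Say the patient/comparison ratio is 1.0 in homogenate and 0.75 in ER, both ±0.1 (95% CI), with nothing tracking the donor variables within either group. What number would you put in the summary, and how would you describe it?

The first difference I notice besides diagnosis is the extra seven hours before the patients' tissue was frozen, which the pairing does not cancel. Could degradation remove a quarter of their PGAP1? If so, I would expect a loss in the homogenate too, yet that ratio is 1.0, with a lower limit of about 0.9. PGAP1 and the loading control could decay in step, but that would tend to hide the loss in both preparations. With prompt refrigeration, simple degradation looks a poor explanation.

I also wonder whether the delay could change how membranes fractionate, lowering PGAP1 in the ER band while sparing the total. Freezing and cavitation are shared, but their effects need not cancel if the tissue starts in a different condition. That would require a loss of roughly 3 to 4% per hour. Assuming intervals vary by several hours within each group, such a slope should be noticeable at this precision, and nothing tracks them. A threshold falling neatly between the groups is possible, but I have no reason to expect one.

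Then I consider the denominator. Normalization corrects for the amount loaded, so recovering less ER would not itself lower the ratio. The patients' fractions would need about a third more loading-control signal for the same ER content to produce 0.75. That is a large selective shift for identically processed samples, and nothing here points to it.

I would report 0.75 and write: "Normalized PGAP1 was about 25% lower in the ER-enriched fraction in schizophrenia (ratio 0.75, 95% CI 0.65 to 0.85), with no detectable difference in homogenate (1.0, 0.9 to 1.1)." I would give both postmortem intervals and note that levels did not track them within groups. I would describe this as a fraction-specific reduction associated with schizophrenia, consistent with altered subcellular distribution, without claiming reduced overall expression.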